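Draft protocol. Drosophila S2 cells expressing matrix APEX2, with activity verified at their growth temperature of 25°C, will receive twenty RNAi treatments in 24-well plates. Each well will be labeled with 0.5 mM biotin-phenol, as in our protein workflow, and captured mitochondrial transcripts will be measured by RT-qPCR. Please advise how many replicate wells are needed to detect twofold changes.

Comments. The cool incubator might raise doubts about the enzyme, but activity there is already verified. The weaker assumption is that the labeling strength can stay fixed while the thing being labeled changes. A mismatch leaves few molecules to count, and small counts are noisy.

Here a protein dose may push RNA toward the detection limit, inflating the replicate estimate and concealing real knockdown effects. In HEK293T cells, 5 mM biotin-aniline relieves this limit with specificity intact, while 5 mM biotin-phenol substantially increases stray RNA. Whether fly cells agree needs checking before the number is fixed.

1. Load pilot wells with 0.5 or 5 mM biotin-aniline for 30 minutes at 25°C, checking viability in probe-only wells.
2. Apply 1 mM peroxide for 10 seconds, quench, extract, treat with DNase and capture.
3. Measure percent recovery of a mitochondrial and a nuclear transcript.
4. Adopt 5 mM if mitochondrial recovery rises and the ratio between them holds, then calculate replicates from the variance at that dose.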